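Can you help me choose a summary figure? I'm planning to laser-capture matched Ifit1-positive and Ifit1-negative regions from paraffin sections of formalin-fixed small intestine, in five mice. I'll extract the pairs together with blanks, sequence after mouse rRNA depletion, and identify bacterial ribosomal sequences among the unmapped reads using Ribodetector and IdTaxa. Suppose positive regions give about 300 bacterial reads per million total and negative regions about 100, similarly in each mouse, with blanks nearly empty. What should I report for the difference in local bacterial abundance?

Let's start with what we are dividing. We have 300 bacterial reads per million in positive regions and 100 in negative regions, so the ratio is three. Nearly all the other reads are host-derived, which makes this a measure of bacterial ribosomal RNA relative to the sequenced tissue RNA.

Could contamination give us that gap? We would need an extra 200 reads per million to land on the positive side in every mouse. The pairs come from the same tissue and are extracted together, and the blanks are nearly empty, so reagent background is a poor explanation. A fixed contaminant could look larger in consistently smaller captures, but we would need both appreciable contamination and roughly threefold less input, and nothing here suggests either.

Could the denominator do it? With equal bacterial content, we would need negative regions to contribute about three times as much sequenceable host RNA for the same amount of tissue. Interferon strongly induces particular transcripts, but it is unlikely to shift the total that far. Mouse rRNA carry-over can vary between libraries, yet there is no evident reason for it to track Ifit1 status so strongly in all five pairs. We can confirm that from the host rRNA fractions already in our data. Any bacterial rRNA lost during depletion should likewise affect both members of a pair similarly.

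So we report about threefold higher relative abundance of bacterial rRNA reads in Ifit1-positive regions, roughly 300 versus 100 per million total reads. For the figure, we plot the five pairs joined by lines on a logarithmic axis, with the blanks' raw counts given alongside. We summarise with the geometric mean of the within-mouse ratios and its confidence interval, about 1.6 on a log2 scale, and label the axis as reads per million, since we have not counted bacterial cells.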